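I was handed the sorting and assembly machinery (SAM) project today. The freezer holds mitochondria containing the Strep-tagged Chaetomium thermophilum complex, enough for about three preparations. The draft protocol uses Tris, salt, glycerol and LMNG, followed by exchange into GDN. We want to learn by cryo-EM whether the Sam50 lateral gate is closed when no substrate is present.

What could open that gate besides biology? In detergent, two SAM complexes can join upside down through their barrel edge strands, with both gates open. I could classify those particles away, but I cannot spare the material. I need to discourage pairing as soon as the membranes dissolve.

I will add 200 mM arginine to the cold extraction buffer, check that the pH is 8.0, and only then add 2% LMNG for 1.5 hours. The Strep-Tactin wash and elution will get the same arginine, with 0.02% GDN. My sizing column can run without it.

I should set aside a small portion to purify with no additive. Blue-native PAGE of both versions, including the final concentrates, will show how far the balance moves. I expect some pairs to survive, so I will inspect the class averages too. SDS-PAGE will tell me whether I have lost a subunit.

The best dose is unsettled, so I may need to titrate. If arginine disappoints, I will look for additives that delay thermal unfolding and aggregation, then judge them by native gel after including them at extraction.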